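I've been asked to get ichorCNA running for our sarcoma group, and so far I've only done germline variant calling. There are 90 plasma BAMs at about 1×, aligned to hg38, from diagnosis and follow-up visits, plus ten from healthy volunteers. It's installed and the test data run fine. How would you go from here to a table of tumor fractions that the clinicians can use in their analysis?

Use the supplied Snakemake workflow with 1 Mb bins, mapping quality 20 and the hg38 GC, mappability and centromere files, checking that chromosome names match. Build a panel of normals from your volunteers with createPanelOfNormals.R, provided they were prepared like the patients.

Run autosomes with default settings, then rerun samples below 5% with normal starts of 0.95, 0.99 and 0.995, ploidy 2, maxCN 3 and no subclones. Review each patient's plots together, since the top solution can have the wrong ploidy.

The nominal detection limit is 3%, but estimates sometimes plateau near 5%. Measure your floor using each volunteer left out of the panel, plus patient samples independently known to have low burden, since volunteers alone can understate it.

From the params files, tabulate patient, date, visit, tumor fraction, ploidy and MAD, flagging MAD above 0.15 and any manual choices. Report values under 3% or within your floor as unquantifiable. Warn the clinicians that zero doesn't exclude tumor DNA, and that translocation-driven sarcomas with few copy number changes can read negative despite active disease.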